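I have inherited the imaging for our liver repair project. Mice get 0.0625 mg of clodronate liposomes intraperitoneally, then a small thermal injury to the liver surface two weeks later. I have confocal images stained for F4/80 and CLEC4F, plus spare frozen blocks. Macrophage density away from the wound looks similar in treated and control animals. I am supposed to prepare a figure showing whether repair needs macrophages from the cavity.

Restain for TIM4 and obtain livers from 24 hours after dosing, with matched controls. That must be my first job, because even this gentle dose kills most Kupffer cells. Their monocyte-derived successors express F4/80 and gain CLEC4F, so my images cannot distinguish survival from replacement.

I will outline cells without using TIM4, then score the proportion carrying it. Equal density with fewer positive cells means turnover, although I may underestimate it as newcomers acquire TIM4. Whether turnover affects healing is unsettled, so I need rescue with purified cavity macrophages before crediting them.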